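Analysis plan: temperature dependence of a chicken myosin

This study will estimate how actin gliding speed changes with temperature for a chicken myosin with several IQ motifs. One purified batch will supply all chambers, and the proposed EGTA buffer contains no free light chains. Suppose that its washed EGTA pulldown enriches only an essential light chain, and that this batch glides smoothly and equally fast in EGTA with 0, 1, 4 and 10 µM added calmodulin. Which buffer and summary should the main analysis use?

The unchanged speed across calmodulin concentrations, including zero, settles the choice of buffer. The pulldown could not have settled it alone. With truncated human myosin-19, a heavily washed EGTA pulldown enriches RLC12B and fails to enrich calmodulin, even though that motor needs added calmodulin to reach full speed in EGTA. This is why light-chain searches should include a parallel calcium pulldown and retain hits from either condition. Myosin-19 itself is assayed with 4 µM calmodulin and without extra RLC12B, which would slow it.

A similar need in the chicken preparation would appear as faster, more uniform gliding when calmodulin is supplied. Here, movement is already smooth and the supplement adds no speed, so omitting it is reasonable.

We will track filaments with the same criteria at every temperature, calculate a mean speed for each chamber, and treat chambers as the replicates for this batch. Speed and the fraction of moving filaments will be plotted against temperature. The series will proceed in the proposed buffer, without added calmodulin.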